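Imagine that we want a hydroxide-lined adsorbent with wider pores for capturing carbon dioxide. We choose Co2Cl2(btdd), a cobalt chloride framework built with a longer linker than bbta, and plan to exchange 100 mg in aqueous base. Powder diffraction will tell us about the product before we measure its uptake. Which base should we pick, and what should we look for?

In the related Co2Cl2(bbta), KOH can leave significant Co(OH)2 even while the framework survives. That rests on little diffraction evidence, and labs see different outcomes. For our longer linker the question is open, so assume the same risk and try ammonia first. Use three 24-hour room-temperature soaks, each in 100 mL of fresh 1 M solution, then wash with water until no longer basic and dry. Search your own pattern for Co(OH)2 and analyze for chlorine. We are looking for an intact framework with neither, and we measure carbon dioxide uptake only on a batch that meets that standard.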